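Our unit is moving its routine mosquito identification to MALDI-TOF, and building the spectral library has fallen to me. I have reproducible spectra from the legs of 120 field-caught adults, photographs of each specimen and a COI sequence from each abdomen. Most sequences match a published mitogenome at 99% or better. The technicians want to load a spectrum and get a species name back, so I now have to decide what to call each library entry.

Each spectrum will inherit whatever name I accept from the DNA. If a mitogenome is mislabelled, even a perfect match passes that error into the library, and the instrument will repeat it with excellent scores.

Two questions therefore come first. Is every plausible local mosquito represented for COI? I will check the regional list, synonyms included, and obtain several independent voucher sequences each, because an unrepresented species leaves a false hit unchallenged. And does each matching record belong with its supposed relatives? I will extract precisely our COI fragment, align it with the vouchers and queries, and inspect a bootstrapped maximum-likelihood tree. A record that sits elsewhere supplies no names until verified, though it could represent a real lineage.

An entry goes in when the checked COI assignment, morphology and a second marker agree. For mosquitoes that hybridise or share mitochondria, that marker must be nuclear. The others stay provisional, with their remains retained. I have no good estimate of how often references are wrong, so I will challenge the library with known specimens excluded from it.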